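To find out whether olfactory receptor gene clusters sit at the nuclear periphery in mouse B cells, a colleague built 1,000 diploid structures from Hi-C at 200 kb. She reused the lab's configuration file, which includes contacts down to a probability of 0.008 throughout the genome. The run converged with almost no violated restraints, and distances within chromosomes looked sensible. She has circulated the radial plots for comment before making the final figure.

The run should be extended before these plots are interpreted. At 0.008, it omits every contact expected in fewer than eight of the 1,000 structures. Between chromosomes, such contacts are abundant enough to govern placement collectively, and losing them skews radial positions and softens A/B segregation. Her checks cannot reveal this. Violations concern only the restraints supplied, and a well-folded chromosome can still be in the wrong place.

She should leave the intrachromosomal setting alone and step the interchromosomal cutoff down through 0.004 to about 0.002, even though the last contacts will occupy only two structures each. At each step, she should alternate contact assignment with coordinate optimization until convergence. She should then repeat the run independently. If profiles or segregation change more between the last cutoffs than between repeats, the result remains cutoff-dependent.

The recommended value comes from clean fibroblast simulations and is unproven for noisy mouse libraries. She should confirm the clusters' positions with FISH or lamin DamID that played no part in the modeling.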